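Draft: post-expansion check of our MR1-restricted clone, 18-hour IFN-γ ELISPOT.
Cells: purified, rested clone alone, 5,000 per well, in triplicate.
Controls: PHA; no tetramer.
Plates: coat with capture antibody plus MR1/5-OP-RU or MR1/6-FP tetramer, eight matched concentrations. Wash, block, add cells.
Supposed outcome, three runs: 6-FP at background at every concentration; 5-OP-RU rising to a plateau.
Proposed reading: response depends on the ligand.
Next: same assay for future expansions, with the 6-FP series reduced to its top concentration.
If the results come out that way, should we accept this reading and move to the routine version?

The tetramer first sits on the membrane with the capture antibody, and whatever has not bound is washed away before blocking. A T cell then settles onto immobilized MR1, which can cross-link its receptors without any presenting cell. Because the clone is purified and rested, leftover feeders and lingering activation from expansion are unlikely sources of IFN-γ, and the no-tetramer wells would reveal spontaneous secretion.

Over the next 18 hours, some 5-OP-RU might escape from the tetramer and be presented on a neighboring T cell's own MR1. Washing and the instability of the free ligand limit this route, although they do not exclude it. It would matter for a claim that the cells respond exclusively to the plate-bound complex. The proposed reading says only that the response depends on the ligand, which holds by either route.

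Secreted IFN-γ must then find capture antibody, and a high tetramer concentration could have displaced some of it during coating. But the two tetramers are matched in concentration, so crowding would hardly erase the 6-FP spots while leaving a sustained 5-OP-RU plateau. Reactivity to streptavidin or to MR1 regardless of its cargo should likewise appear in both series. The plateau could partly reflect merging spots at 5,000 cells per well, but no affinity or responder frequency is being claimed, and saturation cannot create the contrast with background.

For a future expansion, the 6-FP wells need to reveal any newly acquired response to the reagent irrespective of ligand. That should be most visible at the top concentration, and three complete flat series would give no hint of an intermediate peak being missed. The retained 5-OP-RU titration would still show a loss of sensitivity, while PHA would help separate that from generally unresponsive cells. If the results come out as described, accept the reading and adopt the routine version with the single top concentration of 6-FP.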